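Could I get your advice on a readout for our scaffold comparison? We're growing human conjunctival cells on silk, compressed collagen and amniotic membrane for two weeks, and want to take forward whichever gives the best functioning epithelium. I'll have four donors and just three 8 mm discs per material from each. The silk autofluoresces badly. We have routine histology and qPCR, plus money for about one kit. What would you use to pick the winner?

I'd pick on sustained MUC5AC expression plus goblet cell density in a well stratified epithelium, using Alcian blue/PAS sections, which avoid the autofluorescence. Spend the kit money on a human MUC5AC ELISA. Staining and secretion can outlast the transcript, possibly through stored mucin, so neither proves continuing production.

Freeze RNA from each donor's freshly isolated epithelium. At days 7 and 14, collect 24-hour medium and an apical wash, keeping volumes equal. Include cell-free scaffold blanks, and check spike recovery first, since mucin ELISAs can be temperamental.

Take one disc for RNA at day 7 and halve the others at day 14. Fix half of each for goblet cells per millimetre, cell layers and coverage. Use the rest for qPCR of MUC5AC, MUC16, KRT13 and TP63, alongside the earlier RNA, with several stable reference genes. If secretion is undetectable, rely on qPCR backed by histology.

Compare materials within each donor, treating n as four, and take forward the most consistent performer. If all lose MUC5AC mRNA, rank on epithelial quality, with mucin production unproven. If it's close, choose whichever handles and sutures best.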